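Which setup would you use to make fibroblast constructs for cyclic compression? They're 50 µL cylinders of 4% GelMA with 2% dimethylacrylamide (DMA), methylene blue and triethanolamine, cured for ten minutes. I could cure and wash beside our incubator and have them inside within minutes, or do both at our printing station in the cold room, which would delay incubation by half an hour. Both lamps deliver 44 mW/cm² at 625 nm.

Best answer: People will want to compare the lamps, but with equal wavelength and irradiance there's nothing to choose there. What differs is the state of the cells while they sit in a half-finished polymer. Such materials hold their shape well before their ingredients are spent, and the harm done by the residue depends on conditions as well as duration. The quicker route can therefore be the harsher one.

After your cure, the bulk of the DMA may still be loose. For this monomer, temperature matters greatly: an exposure that kills fibroblasts at 37 °C can be survivable at 4 °C, probably because uptake is slower. Hurrying to the incubator would cost you cells, and you might later attribute the damage to loading.

Use the cold room. Cure at about 4 °C in chilled moulds, wash each cylinder twice for ten minutes in 3 mL of chilled medium, and carry them to the incubator only after another medium change. The direct evidence is limited and concerns the cold cure, with cold washing included because monomer is still present.

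Since yours is a mechanical experiment, check the material too. Gelatine sets when cold whether or not it has crosslinked, so make sure that a cell-free cylinder survives an hour at 37 °C. Your recipe should reach a similar stiffness either way, but richer GelMA recipes with other initiators stiffen if chilled first. Keep the time from chilling to illumination fixed, and measure the modulus before choosing your loads.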